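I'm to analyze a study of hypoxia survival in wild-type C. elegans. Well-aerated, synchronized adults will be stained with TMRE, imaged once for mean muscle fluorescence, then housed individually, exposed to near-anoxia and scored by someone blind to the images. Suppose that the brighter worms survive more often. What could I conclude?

Scoring bias would be the first objection, but the scorer won't know which worms were bright.

Pairing a stain with a stress makes me ask whether the stress has added anything for the stain to label. Severe hypoxia does, producing mitochondrial aggregates that take up TMRE and can make potential look higher than it is. Images taken afterward call for excluding and counting those puncta.

For that to happen, hypoxia must precede the photograph. Here it follows, and puncta are rare in normoxic worms. Aggregates formed later can't brighten an existing image.

I'll use ordinary background-subtracted means. I could conclude that higher baseline TMRE signal, consistent with higher potential, predicts survival, though not that it causes survival.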